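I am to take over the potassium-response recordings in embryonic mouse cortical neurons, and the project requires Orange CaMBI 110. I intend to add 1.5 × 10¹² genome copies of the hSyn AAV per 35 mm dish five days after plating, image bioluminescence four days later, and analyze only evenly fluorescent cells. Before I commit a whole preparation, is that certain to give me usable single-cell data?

I can expect measurable responses, because this is the protocol in which day 4 works. I can't count on every cell. Overexpressed Orange CaMBI 110 gathers into fluorescent puncta, and neurons that contain them yield little bioluminescence and no response to stimulation. Some may already be punctate on my recording day, and by day 5 aggregation is extensive. Day 4 is usable, though it isn't a proven optimum.

Here is what I need to do.

1. I'll reserve the microscope first and count backward to the plating date. Five days before transduction plus four afterward puts the session nine days after plating. A slipped booking is the risk I can most easily prevent.
2. I'll keep the vector and dose unchanged. Using less virus isn't an established way out, and I could no longer assume the same timing.
3. I'll tally punctate and diffuse cells by fluorescence on days 3, 4 and 5, keeping a spare dish for the last count, to learn the window in my own cultures.
4. On day 4, I'll fix the list of diffuse cells from fluorescence images before I see a trace. That stops me from picking cells because I like their responses. The excluded fraction goes in the report.
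5. I'll add 100 µM furimazine, collect a baseline, and raise potassium to about 30 mM final.
6. When a sister dish holds both kinds of cell, I'll give it furimazine and then potassium, and compare the two within one field.

If the light disappoints me, I'll look at the fluorescence before granting another day. Widespread puncta will mean a fresh culture and an earlier session. Without the project's requirement I would choose BRIC with 100 µM diphenylterazine, which gives larger responses and no puncta under this protocol. As things stand, the plan is sound, and I'm booking day 4.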